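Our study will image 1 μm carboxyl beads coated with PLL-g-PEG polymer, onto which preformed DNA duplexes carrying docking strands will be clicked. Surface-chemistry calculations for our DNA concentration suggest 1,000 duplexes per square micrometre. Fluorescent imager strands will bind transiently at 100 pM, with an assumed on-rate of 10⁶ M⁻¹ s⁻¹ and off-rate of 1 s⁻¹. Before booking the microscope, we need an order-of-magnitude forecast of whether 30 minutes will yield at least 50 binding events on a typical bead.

The forecast will use the surface-chemistry estimate directly. Calculated site numbers do mislead on Dynabeads MyOne Streptavidin C1 saturated with biotinylated linker and then hybridized with docking strands, where counting transient binding events (DNA-PAINT) finds about a thousand times fewer sites than nominal capacity. Our beads carry preformed duplexes clicked onto PLL-g-PEG, and on that surface the counts roughly match surface-chemistry estimates. This agreement holds whatever explains the streptavidin result.

1. We will calculate the surface area as π times the diameter squared, which gives about 3.1 square micrometres per bead.

2. We will multiply that area by the estimated density to obtain N, the number of sites. This comes to roughly 3,000 per bead.

3. We will calculate the events per site as k_on × c × t, where k_on is the on-rate, c is the imager concentration and t is the duration. With 10⁶ M⁻¹ s⁻¹, 100 pM and 1,800 seconds, each site contributes 0.18 events on average.

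4. We will multiply by N to forecast the events per bead. The result is between 500 and 600, about ten times our requirement.

5. We will estimate the number of imagers bound at once as N × k_on × c divided by the off-rate. This is about 0.3 per bead, so most events should appear one at a time.

6. We will report the forecast as several hundred events on a typical bead. Counts on this coating vary between beads and rise with the DNA concentration used for loading, so the report will state that concentration and make no promise for any individual bead.

The question asks only for the right scale, which the estimate provides on this surface. We will book the session for 30-minute movies at 100 pM, with no preliminary site count.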